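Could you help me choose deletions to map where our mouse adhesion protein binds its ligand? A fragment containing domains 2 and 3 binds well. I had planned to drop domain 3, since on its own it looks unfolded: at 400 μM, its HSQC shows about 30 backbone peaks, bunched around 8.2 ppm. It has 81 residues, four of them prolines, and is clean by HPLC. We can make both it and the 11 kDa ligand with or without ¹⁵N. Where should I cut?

Keep domain 3 for now, or you may delete part of the binding site. It should give 76 peaks (81 minus four minus one). Your 30 could be the flexible portions of a folded domain whose core is invisible through aggregation, which reverse-phase HPLC would normally miss.

First, rerun the HSQC at about 20 μM with many more scans. Titrate CHAPS into that sample up to roughly 10 mM, keeping pH and temperature fixed, and count peaks at low contours. If dispersed peaks return and the total nears 76, the domain is probably folded. Support for this remedy is limited, so check particle size by gel filtration too.

Next, test binding without CHAPS, since detergent might suppress it. Mix labeled ligand with a slight excess of unlabeled domain 3 and look for fading as well as moving peaks. Run a nonbinding domain alongside.

Finally, because aggregates can stick nonspecifically, compare the affinity of domain 2 alone with that of the two-domain fragment. Choose your cuts from those results.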